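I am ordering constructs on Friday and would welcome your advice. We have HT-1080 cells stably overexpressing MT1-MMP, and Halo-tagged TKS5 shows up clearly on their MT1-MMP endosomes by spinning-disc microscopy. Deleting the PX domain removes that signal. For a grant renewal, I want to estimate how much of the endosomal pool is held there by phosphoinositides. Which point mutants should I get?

Most people would order the standard R42A/R93A mutant and blame its diffuse appearance on lost lipid binding. That would inflate your estimate, because it also loses MT1-MMP association.

Order the two singles as well. R42A is your lipid test: detectable phosphoinositide binding disappears while MT1-MMP association remains, and recruitment should fall only slightly. R93A is your partner test: lipid binding largely survives while association and recruitment disappear.

Before interpreting images, confirm those assignments by lipid strip and MT1-MMP co-immunoprecipitation, with both whole TKS5 and isolated PX domains. Then quantify Halo intensity within endosome masks, matching expression of both proteins. Base your estimate on the drop from wild type to R42A.

Strips may overlook weak membrane binding, so cross-check by imaging wild type through 15 minutes of PI3P depletion with 6 µM SAR405. Test the protein input by expressing tailless MT1-MMP in an MT1-MMP knockout background.

In the proposal, restrict the estimate to your overexpressing line, and allow that the association may be indirect.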